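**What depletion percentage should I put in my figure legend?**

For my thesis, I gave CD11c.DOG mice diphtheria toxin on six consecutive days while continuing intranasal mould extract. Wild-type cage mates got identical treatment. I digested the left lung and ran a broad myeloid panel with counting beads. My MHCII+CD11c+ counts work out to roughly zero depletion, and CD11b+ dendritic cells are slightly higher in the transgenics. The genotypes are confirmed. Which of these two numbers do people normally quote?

**Best answer**

Quote a separate figure for each subset, because neither of those gates has to fall when this regimen works. Both contain CD64+ inflammatory dendritic cells (DCs), which can become more numerous than in controls and make up for all the conventional DCs you removed.

Exclude macrophages by several markers together so that CD64+ DCs stay in. Identify cDC1s by XCR1. Then plot CD26 against CD64 for the CD11b+ DCs, separating CD26-high cDC2s from CD26-low CD64+ inflammatory cells. Only then gate Mgl2+ cDC2s, using your inflamed cage mates to place the boundary, since inflammatory DCs can stain weakly for Mgl2.

Percentage depletion is 100 × [1 − (mean transgenic count / mean cage mate count)]. A negative value means expansion. Show subset numbers and proportions next to the totals.

Clear cDC1 and Mgl2+ cDC2 losses mean the depletion worked. If cDC1s, plasmacytoid DCs and alveolar macrophages are intact, it probably failed. The offset has been characterised in just one strain and setting, so check that your CD64+ DCs really rose.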